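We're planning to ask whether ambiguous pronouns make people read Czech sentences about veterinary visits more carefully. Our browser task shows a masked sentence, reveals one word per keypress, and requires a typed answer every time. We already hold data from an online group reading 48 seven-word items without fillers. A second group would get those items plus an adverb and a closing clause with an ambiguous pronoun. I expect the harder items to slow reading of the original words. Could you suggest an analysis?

Change the comparison before recruiting. In online Czech moving-window reading with typed answers, people given lengthened sentences spend about three quarters as long on the unchanged words as people given short versions. They also recall less, so harder items need not produce slower reading. That gap could hide your predicted slowdown or make ambiguity look helpful.

First, prepare lengthened items without the ambiguity, and write down the smallest timing difference that would affect your conclusions.

Second, randomly allocate pilot readers to these or the seven-word items during the same period. Give everyone 48 trials, matching question types and no fillers.

Third, retain the words both versions share, apart from any that close either version or directly follow an insertion. Do not subtract readers' own baseline speeds, which would cancel the difference between groups.

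Fourth, fit log(reading time) ~ length * trial + (1 | participant) + (1 | item), with whichever random slopes are supported. Standardize trial and use −0.5 for short and +0.5 for long. Transform the length coefficient b and its confidence limits using 100 × (exp(b) − 1) to get percentage changes.

Finally, if the whole interval lies within your tolerance, keep the design and run both conditions concurrently. Small pilots rarely achieve that. Otherwise, the first thing to try is ambiguous and unambiguous sentences of equal total length, with both groups recruited together.

The scientist wrote back, "Why would anyone speed up on a longer sentence? And would your plan change if we knew?"

The expert replied, "The cause isn't established. Readers can see the length from the mask and perhaps allow less time per word when many are coming. But the gap is known only between groups tested at different times, so the people or the setup could contribute. Your old group is unsuitable on either account. What depends on the cause is whether fresh short controls would do, and the pilot addresses that. Run it, and budget for a new control group."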